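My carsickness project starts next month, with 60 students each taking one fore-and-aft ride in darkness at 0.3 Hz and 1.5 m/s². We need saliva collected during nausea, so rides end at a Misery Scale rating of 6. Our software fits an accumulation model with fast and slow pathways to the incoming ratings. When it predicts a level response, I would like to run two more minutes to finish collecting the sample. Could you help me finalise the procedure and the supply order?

A level run of ratings can end in vomiting within seconds of the first mild nausea. Your model always settles towards a plateau, so it cannot foresee that jump. Drop the extra two minutes, stop at the first 6 or higher, and collect saliva once stationary.

Because you need nausea, treat vomiting as an expected event. Allow 6–25% per ride for retching or vomiting, which for 60 students means about 4 to 15 cases. Order cleaning supplies and schedule turnaround for 15, give everyone a bag, and state at consent that it may affect around one in four. If that is unacceptable, stop at 4 or 5 and give up the nausea sample, although even that may not prevent every case.

Have students report changes without waiting to be asked. You can fit rating = a·t^b against time t for each person. An exponent above 1 flags acceleration, where your forecasts are worst, but a smaller one does not establish safety.

These rates are poorly established, so check them in a pilot that keeps logging after the sled halts.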